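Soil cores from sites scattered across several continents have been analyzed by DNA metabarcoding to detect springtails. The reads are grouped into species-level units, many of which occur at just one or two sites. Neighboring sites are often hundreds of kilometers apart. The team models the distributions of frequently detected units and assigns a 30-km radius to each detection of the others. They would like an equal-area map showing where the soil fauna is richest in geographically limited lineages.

**1. What would adding up reciprocal range areas highlight?**

It would largely highlight the coring sites. A lone DNA detection, like a lone museum specimen, says little about how far a lineage extends through unsampled country. Treating its 2,827-km² footprint as the entire range concentrates an exaggerated score around the core.

**2. Which score should the team calculate instead?**

They should retain all units and total 1/(A + c) in each cell, with A the mapped area and c initially 60,000 km². The offset has to dwarf the footprint because the undetected range may do so too. It shrinks a single-site unit's advantage over one covering 100,000 km² from 35-fold to about 2.5-fold, whereas a footprint-sized offset leaves about 18-fold.

**3. How can they tell whether that offset suits springtails?**

The figure was judged visually for ants, and poor dispersers may need less. They should view maps at 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km², choosing the first where halos around individual sites mostly vanish but independently documented small centers persist. They should then report offset-sensitive centers and compare the map with smoothed sampling density.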